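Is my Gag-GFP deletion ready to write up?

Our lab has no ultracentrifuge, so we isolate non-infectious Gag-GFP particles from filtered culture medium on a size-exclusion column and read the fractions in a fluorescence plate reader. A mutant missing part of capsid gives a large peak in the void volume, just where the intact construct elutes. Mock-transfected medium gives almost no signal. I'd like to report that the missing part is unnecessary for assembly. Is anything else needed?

**Best answer:** Yes, you need electron microscopy. The void volume collects anything too large to enter the beads, so vesicles bearing clumped Gag-GFP would elute alongside real particles. Your mock cannot reveal this, because its vesicles have no GFP. Sucrose pelleting has the same weakness and can give strong signals from a mutant that makes no recognizable particles, although evidence on how commonly is scant.

Express mutant, intact construct and empty vector side by side. Calculate 100 × (mutant peak/lysate) / (intact peak/lysate), using fluorescence throughout, and describe it as release of Gag in large material.

Then fix the producer cells about two days after transfection and have them thin-sectioned. Inspect the cell surface, interior and extracellular space from separate transfections. GFP can alter shell shape, so judge against your intact fusion. Buds and free shells would support your claim, whereas dense membrane patches alone would point to failed assembly. If the cells show no particles, concentrate the peak and image that too. Until then, leave assembly as an open question.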